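Paired pipette recordings are used to count connections between neurons. In rat hippocampal slices they can miss most of those that voltage imaging finds, possibly because nucleotides escaping from the pipettes suppress transmission before recording starts.

Electrical pacing is used to compare cultured heart cells at equal rates. It can obscure inherited differences in beat duration, probably by cutting short a voltage drift between beats. Each procedure changes what it is supposed to reveal.

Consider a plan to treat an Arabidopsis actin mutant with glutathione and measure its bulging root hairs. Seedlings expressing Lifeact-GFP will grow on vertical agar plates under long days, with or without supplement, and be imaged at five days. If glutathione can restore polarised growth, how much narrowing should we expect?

Here too, the means of observation touches the working structure in every sample and may hide a real effect. Lifeact stands where the pipette or stimulus stood, and hair width is the readout. Because it can partly correct mutant shape in fission yeast, we should suspect that narrowing will be underestimated. In plants, neither the direction nor the size is assured.

Before calling glutathione ineffective, measure bright-field widths in wild type and mutant, each with and without reporter and supplement. Narrower untreated mutant hairs in the tagged line would indicate suppression. If baseline or response differs, use untagged seedlings. Should those also show nothing, knock out a glutathione-degrading enzyme and retest beside untreated double mutants. Newly visible rescue would implicate the intact molecule rather than nutrition.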